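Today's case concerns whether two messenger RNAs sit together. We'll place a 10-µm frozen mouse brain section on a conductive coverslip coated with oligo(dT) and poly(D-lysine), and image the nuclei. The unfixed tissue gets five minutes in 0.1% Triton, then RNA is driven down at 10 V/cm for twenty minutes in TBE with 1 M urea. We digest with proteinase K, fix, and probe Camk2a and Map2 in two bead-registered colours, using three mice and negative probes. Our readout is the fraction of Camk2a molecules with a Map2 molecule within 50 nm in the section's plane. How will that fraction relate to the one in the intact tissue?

For the fraction to carry over, two neighbouring RNAs must land within 50 nm of each other after crossing up to 10 µm of tissue. Sideways movement would cancel only if both moved together. A shared drift might do so, but diffusion is independent for each molecule. Detergent, urea and the field acting on unfixed tissue will tend to release RNAs from their complexes, and these two transcripts differ in length and will escape at different times. You fix only after that has happened.

As a rough estimate, a diffusion coefficient of 0.1–1 µm²/s and a transit of just one second give a spread of about 0.5–1.5 µm, before counting the five minutes in Triton. That is small enough to keep most RNA near its source cell, so the images could look convincing. It is nevertheless ten or more times your cutoff, and only about a percent or less of separated pairs would land within it. Beads correct optical registration and negative probes measure background, so neither reveals this movement.

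Incomplete capture does not cancel either. Missing Camk2a molecules reduces both numerator and denominator, but missing Map2 molecules removes partners from the numerator alone. Detecting 20% of Map2 would cut even perfectly preserved pairing roughly fivefold. Meanwhile, unrelated molecules from all depths land on one surface. Map2 densities of 1–10 per µm² would give about 1–8% pairing by chance.

I expect your fraction to fall to about the chance level set by local Map2 density, substantially underestimating any real association in the tissue. Some pairs might survive in intact granules, but you could not calibrate their recovery, and a chance-level result would not show that the RNAs were apart. For this question, fix first and use two-colour single-molecule FISH in situ with three-dimensional localisation. Compare against locally randomised positions, and use two probe colours on one transcript as a positive control.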